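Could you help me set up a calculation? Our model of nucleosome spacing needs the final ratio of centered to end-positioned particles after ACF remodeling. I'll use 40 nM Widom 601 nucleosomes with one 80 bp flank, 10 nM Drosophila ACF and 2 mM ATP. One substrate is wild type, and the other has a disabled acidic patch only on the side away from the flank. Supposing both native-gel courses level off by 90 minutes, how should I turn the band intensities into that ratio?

The ratio is R = C/E, where C and E are the background-subtracted centered and end-positioned intensities in one lane. The choice of lane matters far more than the arithmetic. With limiting ACF, your mutant can center early and then move toward an end overnight or over days. Using the 90 minute plateau could give your model a preference for the center that is only temporary.

1. Before calculating, run your usual time points with 100 nM ACF, keeping 40 nM nucleosomes and 2 mM ATP. Ten times the enzyme brings both phases into an ordinary course.

2. Sample the 10 nM reaction again after about 17 hours at room temperature. The long delay is known only qualitatively, for one preparation, so you can't correct for it with a borrowed rate.

3. Keep the wild-type reaction and a no-ATP mutant sample going to the last time point. If the no-ATP bands wander, or wild type loses centering or breaks down, stabilize the reaction and repeat before quantifying late lanes.

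4. Plot the centered fraction, C/(C + E), against time for each condition, and track any other bands separately. A rise followed by a fall marks an intermediate.

5. If the high-enzyme and overnight results differ, the bands are still changing, or you can't afford step 1, sample at about 90 hours. Even that may be short of completion.

6. Remember that E combines particles at both ends, because mobility doesn't separate them. If your model needs direction, locate the octamer by H2B(S53C) cross-linking.

If the mutant stays centered in both checks, calculate R from the 90 minute lanes. If it alone moves on, and only with ATP, model centering as an intermediate, and report any still-changing R with its time and enzyme concentration instead of entering it as a final value.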